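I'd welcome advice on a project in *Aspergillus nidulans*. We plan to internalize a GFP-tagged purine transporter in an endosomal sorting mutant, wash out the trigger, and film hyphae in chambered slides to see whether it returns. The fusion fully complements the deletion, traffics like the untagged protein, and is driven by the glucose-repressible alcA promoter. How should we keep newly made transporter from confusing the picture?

Many people would question the GFP tag first, but yours leaves function and trafficking intact.

The harder matter is that you must silence production while leaving transport alone. Shutting down all protein synthesis is the quick way, but other cellular activities can stop with it, including the one being filmed.

The customary choice would be cycloheximide. In budding yeast lacking the sorting factor Vps37, that drug abolishes detectable return of the uracil permease Fur4, which recycles well without it. The cause is unknown, and I can't say that it extends to your fungus or cargo. If it does, your films would show a transporter stranded inside, and you would miss a real recycling route.

Use promoter repression, without cycloheximide, for your main measurement. Add glucose before triggering internalization, and find a chase long enough that new fluorescent transporter stops arriving. Keep glucose present from then on. At washout, give one chamber drug-free medium and a matched chamber medium with cycloheximide. Image at about 3, 10, 30 and 60 minutes, and measure substrate uptake in parallel if you can. If repression is tight and the surface signal returns only in the untreated chamber, keep the drug out of your recycling assays.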